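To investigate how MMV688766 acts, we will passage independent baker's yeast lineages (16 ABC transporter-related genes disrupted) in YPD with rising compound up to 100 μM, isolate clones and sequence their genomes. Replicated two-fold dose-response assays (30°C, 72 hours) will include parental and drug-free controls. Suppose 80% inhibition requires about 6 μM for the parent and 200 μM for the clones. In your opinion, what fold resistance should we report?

Fold resistance is the ratio of concentrations giving the same inhibition under the same conditions. Broth dilution testing was developed for freely growing microbes exposed to soluble drugs. It relies on reasonably uniform suspensions, adequate untreated growth and a dissolved dose that tracks the nominal one. Baker's yeast in YPD suits it well, leaving two features of this experiment to examine.

The first is the transporter-deficient background, which may grow slowly and be unusually drug-sensitive. Evolved clones could also differ in growth rate, shifting an endpoint read at a fixed time. However, 72 hours allows ample growth, and each strain can be normalized to its own drug-free control. Such effects might move an endpoint by about one dilution, whereas the observed gap is five. The transporter disruptions are shared by parent and clones, so they define the background of the comparison without invalidating it.

The second is whether the compound remains dissolved at 200 μM. Substantial precipitation would make the nominal ratio overstate the true one. Yet the clones do reach 80% inhibition at that dose, which suggests that exposure is still rising over the upper dilutions, provided solvent is matched in the controls. Nothing given points to a solubility limit. An endpoint above the 100 μM selection ceiling is also unsurprising, since clones selected to grow at that concentration should need more to inhibit them.

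The ratio is 200/6, or about 33, so the appropriate report is roughly 30-fold resistance relative to the transporter-deficient parent, measured at 80% inhibition in YPD at 30°C after 72 hours. If the parental value is the 6.25 μM dilution step, the nominal figure is 32-fold. Both concentrations should accompany the ratio, with the two-fold resolution of the assay noted.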